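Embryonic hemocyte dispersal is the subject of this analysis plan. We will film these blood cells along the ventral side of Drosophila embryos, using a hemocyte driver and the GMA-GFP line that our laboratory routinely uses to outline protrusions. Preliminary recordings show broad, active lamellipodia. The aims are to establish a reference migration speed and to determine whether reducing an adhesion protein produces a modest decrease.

The reference will be accepted only after the label has been tested for an effect on movement. Routine use and convincing protrusions are insufficient. In pupal fat body under Lsp2-Gal4, GMA-GFP alters speed while sparing cells the conspicuous actin defects of Utrophin-GFP, which also slows them. LifeAct-GFP is preferred there because speed is not significantly affected. That ranking may not hold in hemocytes, so we will evaluate both LifeAct-GFP and our current line.

All embryos will express nuclear mCherry from the same driver, either alone or with one reporter. Stage, region and frame interval will be identical, since sparser sampling lowers measured speed. We will follow nuclei, repair faulty tracks, divide path length by elapsed time and take one mean per embryo. Each reporter's bias will equal its group mean divided by the mCherry-only mean, minus one, with confidence limits based on embryos.

A reporter will qualify if those limits are small beside the anticipated adhesion effect and confocal imaging shows normal actin behavior. Changing the driver or insertion will trigger a fresh comparison.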